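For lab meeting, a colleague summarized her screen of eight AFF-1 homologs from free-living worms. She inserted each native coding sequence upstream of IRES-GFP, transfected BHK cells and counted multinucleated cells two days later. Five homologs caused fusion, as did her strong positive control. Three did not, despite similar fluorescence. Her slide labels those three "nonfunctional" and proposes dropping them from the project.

The label is premature. A weak fusogen may fail to register with IRES-GFP downstream, and neither green cells nor a strong control rules that out. She should express each homolog untagged and alone on its transcript, in one backbone, before discarding or tagging any. The effect is not established for this family, so she should compare both formats at identical times, with her positive control and empty vector, using nuclear and actin stains. Any homolog that reproducibly fuses cells once the cassette is gone is a fusogen whose detection depends on the construct.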